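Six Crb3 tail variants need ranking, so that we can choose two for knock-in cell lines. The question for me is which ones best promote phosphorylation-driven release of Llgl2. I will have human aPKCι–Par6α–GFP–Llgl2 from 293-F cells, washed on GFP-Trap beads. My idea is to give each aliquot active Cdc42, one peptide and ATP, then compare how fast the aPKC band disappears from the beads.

That would make even a dead variant look active, since ATP by itself strips roughly 80% of aPKC–Par6 within minutes. I should first preload with 10 µM ADP in 10 mM MgCl2 at 16 °C, then add 100 µM ATP with Cdc42 and peptide. Efficient release then requires both ATP and regulators, which gives the variants room to differ. My scores will describe dissociation, rather than nucleotide exchange. I will rank the peptides once preloaded complex mostly stays bound in ATP alone and comes off with Cdc42 plus wild-type tail.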